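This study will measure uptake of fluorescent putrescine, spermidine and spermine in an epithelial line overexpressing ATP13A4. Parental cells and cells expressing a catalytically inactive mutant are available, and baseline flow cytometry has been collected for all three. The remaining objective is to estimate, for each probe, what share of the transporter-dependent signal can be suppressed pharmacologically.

Use the competing substrate methylglyoxal bis(guanylhydrazone), or MGBG, as the primary blocker, applied at 10 µM for 30 minutes before each probe. The customary inhibitor, benzyl viologen, can suppress one line's native uptake yet spare uptake from overexpressed ATP13A4 in another, making an active transporter appear idle.

From background-corrected means, calculate the wild-type minus mutant gap under each condition. The share suppressed is 1 − (gap with MGBG)/(gap with vehicle). Because support comes from a single overexpression background, first pilot both compounds with a viability check.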